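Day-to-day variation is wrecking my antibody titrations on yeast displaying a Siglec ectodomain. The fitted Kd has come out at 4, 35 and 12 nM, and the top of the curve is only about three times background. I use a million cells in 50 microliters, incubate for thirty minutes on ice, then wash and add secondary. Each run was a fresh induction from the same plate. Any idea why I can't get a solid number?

My best bet is that weak display is leaving too little signal to fit, with antibody depletion and incomplete equilibration shifting the curve further.

- Poor or variable display is the first thing to check. Siglecs have disulfides and glycans that yeast may handle badly. Use a fresh colony, induce from log phase at 20°C for 24 to 48 hours, and costain for a C-terminal tag. Fit the median binding signal of tag-positive cells only.
- Depletion can distort the low concentrations. A million cells with 10,000 copies each gives about 0.3 nM antigen in 50 microliters. Use 100,000 cells in 500 microliters, with more volume below 0.2 nM.
- Thirty minutes on ice may not reach equilibrium. Try three hours at room temperature, checking against a longer incubation.
- Antibody can dissociate after washing. Keep washes cold and the secondary step to a consistent 15 to 20 minutes, then read promptly.

To separate biology from handling, run duplicate titrations on two independent inductions in one day, from about 0.03 to 300 nM, including secondary-only and irrelevant-display controls. Disagreeing duplicates point to staining or fitting, while differences between cultures point to induction.

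If the tag stays dim, check the insert for a native signal peptide or a hydrophobic membrane-proximal stretch outside the fold. Either may hold the fusion inside the cell, so compare a version without it. If the tag is bright but binding stays weak, suspect misfolding and switch to mammalian cells or BLI. With bivalent IgG, report an apparent Kd.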